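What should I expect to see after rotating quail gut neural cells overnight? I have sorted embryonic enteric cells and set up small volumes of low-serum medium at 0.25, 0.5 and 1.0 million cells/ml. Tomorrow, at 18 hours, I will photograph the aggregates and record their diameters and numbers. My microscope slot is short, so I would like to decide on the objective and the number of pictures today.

Expect similar diameters in the lower two cultures, and smaller, far more plentiful aggregates in the top one. Extra collisions might suggest bigger clumps, and the poorly adhesive coat of crest cells might suggest a fixed size, but diameter tends to drop above roughly 0.5 million cells/ml.

These cells barely divide, so if packing and the share of cells incorporated stay equal, number scales with cell input divided by mean cubed diameter. Supposing diameters fell by a fifth, your fourfold input would give 4/0.8³, or nearly eight times the count.

Pick the objective on the densest culture, trying 20× phase contrast first. Set the number of pictures on the sparsest: divide a target of at least 50 aggregates by a quick count per field.

To measure diameters, allow five minutes of settling, move the bottom 20 µl to a non-adhesive dish and swirl. Totals require tiling the entire sample. Record tiny or loose clusters separately, since ignoring them can conceal the shrinkage.

The evidence is from a single laboratory, so confirm the pattern with fresh preparations.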